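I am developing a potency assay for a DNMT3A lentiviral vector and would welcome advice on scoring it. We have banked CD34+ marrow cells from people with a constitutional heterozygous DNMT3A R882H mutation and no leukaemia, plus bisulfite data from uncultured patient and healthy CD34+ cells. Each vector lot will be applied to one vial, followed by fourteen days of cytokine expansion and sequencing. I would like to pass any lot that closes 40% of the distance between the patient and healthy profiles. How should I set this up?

Give every run an empty-vector arm and score lots against it, because your present rule might pass an inactive lot. Mouse progenitors with the equivalent mutation, R878H, retain some enzyme activity and win back part of their lost methylation simply by growing in cytokines. Continued high DNMT3A expression is the likely cause. This rests on a small amount of mouse work in one culture system, so you need to establish whether your human cells do it too.

First, select the regions that are hypomethylated in uncultured patient cells relative to healthy cells. Keep this panel unchanged, and record the patient mean M and healthy mean W.

Second, before setting a threshold, run empty vector for all fourteen days in your exact medium, for each donor. Its mean, C, gives the background correction f = (C − M)/(W − M). If f reaches 0.4, culture alone meets your proposed specification.

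Third, choose replication for the window that remains, W − C. Until you have measurements, use 0.25 to 0.5 as a rough guess for f and allocate vials for the higher figure. With variance unchanged, replicate needs scale as 1/(1 − f)², so losing half the window costs about four times the cultures.

Fourth, divide each thaw among the test lot, empty vector and a wild-type DNMT3A reference lot known to be active. Collect them together and calculate potency as (test − C)/(W − C), with C from that run. For illustration, take M as 50%, W as 80% and C as 62%. A lot reading 65% would score 50% under your rule but only about 17% on its own merits.

Finally, set the pass mark from the reference lot's performance on this scale. If DNMT3A-null cells are available, use them as a check. They should respond to active vector and change little with empty vector. If their control rises, look for reads from undeleted alleles.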